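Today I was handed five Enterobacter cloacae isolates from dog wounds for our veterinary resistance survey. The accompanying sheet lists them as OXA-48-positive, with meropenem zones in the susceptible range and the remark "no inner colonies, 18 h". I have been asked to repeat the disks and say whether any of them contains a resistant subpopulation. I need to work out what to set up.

What catches my eye is OXA-48 beside "18 h". Survivors might not show that early, so those results are undetermined. I will measure and photograph my plates at 18–20 hours, then reincubate to 40 before calling anything screen-negative. Enterobacter colonies at either reading will count as positive. To check for drug decay, I will keep a susceptible control and a meropenem–avibactam disk going equally long, repeating the run if the control zone develops colonies. This timing is unproven for these isolates, so I will confirm positives by population analysis profiling.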